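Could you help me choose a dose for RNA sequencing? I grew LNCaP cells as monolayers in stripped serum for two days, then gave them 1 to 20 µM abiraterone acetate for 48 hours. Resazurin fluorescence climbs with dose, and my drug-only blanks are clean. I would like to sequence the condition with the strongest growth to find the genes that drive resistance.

A climb like yours can arise when abiraterone acetate makes each androgen-deprived cell reduce more resazurin, even as DNA and ATP stay level or dip. Blanks contain no cells, so they miss it. You may therefore have no extra growth to explain.

Before paying for sequencing, repeat the series with DNA measurements in matched wells. Subtract background, normalise both readouts to the stripped-serum vehicle, and divide relative fluorescence by relative DNA. Ratios repeatedly above one indicate greater reducing activity per unit DNA. Select a dose as growth-promoting only if DNA itself rises.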